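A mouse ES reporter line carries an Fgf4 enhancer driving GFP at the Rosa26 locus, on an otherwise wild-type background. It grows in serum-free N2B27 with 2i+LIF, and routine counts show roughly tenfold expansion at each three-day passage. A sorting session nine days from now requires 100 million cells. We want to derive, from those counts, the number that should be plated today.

Each passage multiplies the input by F, so replating everything for k passages turns S cells into N = S × F^k. This assumes that F stays steady. That assumption can fail for Fgf4-null cells kept long term in serum-free 2i+LIF, which is why they are maintained with 10% serum. This reporter sits at Rosa26 and leaves both Fgf4 alleles intact, so the ordinary projection applies in the existing medium. Rearranging gives S = N/F^k. With F = 10 and k = 3, plate 100,000 cells, plus the usual allowance for losses.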